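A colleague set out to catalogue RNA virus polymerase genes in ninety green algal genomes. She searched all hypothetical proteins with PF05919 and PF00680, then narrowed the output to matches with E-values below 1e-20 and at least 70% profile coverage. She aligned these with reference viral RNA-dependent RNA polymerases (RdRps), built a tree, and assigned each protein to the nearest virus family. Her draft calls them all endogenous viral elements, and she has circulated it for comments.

The draft does not yet show viral origin. Reverse transcriptase (RT) relatives, including group II intron proteins, have been present in the source alignments of both profiles. Algal proteins of that kind can therefore pass her score and coverage filters. Her tree cannot expose them, because it offers only viruses as reference neighbours.

The essential revision is a direct contest between the two families. She should infer a tree from each source alignment, recognize its RdRp and RT groups through members of established function or domain content, and build one profile per group. For every hit, she should then calculate:

Difference = RdRp bit score − RT bit score.

Only positive differences go forward, and near ties remain unresolved. Passing known RTs and RdRps excluded from training through the whole procedure will test it and show how wide that uncertain zone is. A clean source alignment needs no splitting, although candidates still need comparing with RTs.

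She should next discard proteins with a strong RT match in BLAST or an RT-like core in PalmScan. Each remaining protein needs at least two of these overlapping, heuristic supports:

- PalmScan finds an RdRp core.
- Its predicted structure matches an RdRp at over 100 bits in Foldseek.
- BLASTP matches it to a known RdRp at over 50 bits.
- Its RdRp HMMER domain score exceeds 50.
- Its branch length to the nearest known RNA virus is under 1.5.

The candidate tree should be rebuilt with RTs included. Matches to uncharacterized algal proteins are not disqualifying, since those could be unrecognized RdRps, and such entries should be screened or removed before serving as negative controls.

Permissive searches can lose most of their hits this way, but the loss at her strict cutoff is unknown, so she should report counts after every stage. The word "endogenous" should be reserved for loci with confirmed algal flanking DNA.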